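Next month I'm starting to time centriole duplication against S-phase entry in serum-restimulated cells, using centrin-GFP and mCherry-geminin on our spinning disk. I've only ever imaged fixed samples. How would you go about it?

I'd find the entry window with fixed samples, then image it live as gently as possible, because excess light delays the cycle.

1. Seed on glass at 30 to 40% confluence, starve for 24 to 48 hours, and refeed. Pulse EdU every two hours from 10 to 24 hours.

2. For movies, use phenol red-free medium, humidified 5% CO2 and hardware autofocus. Equilibrate the stage at 37°C for at least an hour.

3. Start about four hours before the earliest entry, using a 60x or 100x high-NA objective. Take 0.5 µm steps over 6 to 10 µm every 10 to 15 minutes, with low power and 50 to 100 ms exposures. One plane suffices for mCherry.

4. Follow 15 to 20 fields, scoring geminin onset and the change from two centrin dots to four, sustained over three frames.

5. Finish with a 10 to 15 minute EdU pulse, fix immediately, and compare imaged with unilluminated fields. If imaged cells lag, reduce the light.

6. Calibrate geminin against EdU. It reports APC/C inactivation, which after starvation can precede detectable replication by roughly an hour, so duplication just before S could be scored as within it. Your line may differ, so plot median EdU against time since geminin onset and add the delay before it clears G1 background to your onset times. Or use tagged PCNA for each cell's replication onset.

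New centrioles form before centrin resolves them, and stray centrin dots can mislead, so validate with SAS-6 and CP110 staining.

If centrin bleaches too quickly, film only geminin, then fix and count centrioles in those same cells.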